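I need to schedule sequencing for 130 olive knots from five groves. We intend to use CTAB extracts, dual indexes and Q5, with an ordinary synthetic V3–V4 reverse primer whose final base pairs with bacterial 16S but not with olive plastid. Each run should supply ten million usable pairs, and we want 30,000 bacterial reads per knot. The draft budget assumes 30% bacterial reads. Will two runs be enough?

The whole schedule hangs on a single wrong base stalling an enzyme. An obstacle like that only works if the enzyme can't remove it, and enzymes chosen for accuracy are good at removing wrong bases.

Here Q5 could shave the end off the primer and copy olive plastid freely. The 30% would then be much too optimistic, and I would spend both runs mainly on host DNA. For olive this is a suspicion, especially as labs disagree about whether proofreading always defeats such primers. Nor can I borrow the 30–90% bacterial range from grapevine galls, which is provisional even there and assumes confirmed suppression.

Before booking, I'll have the primer made with a phosphorothioate linkage between the last two bases, so that Q5 leaves the mismatch alone. Non-proofreading Taq would also serve. One extract per grove will be sequenced with standard and protected primers, to see whether plastid reads nearly vanish and how much mitochondrial signal remains. Samples per run will then be ten million times the lowest bacterial fraction, divided by 30,000 times a pooling margin of 1.5. A fraction of 0.3 permits 66 knots and two runs, whereas 0.1 permits 22 and means booking six.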